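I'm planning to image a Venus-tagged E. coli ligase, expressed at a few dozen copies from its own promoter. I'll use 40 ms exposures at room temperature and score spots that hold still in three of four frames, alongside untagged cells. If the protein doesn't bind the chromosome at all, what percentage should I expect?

Your two samples differ by an entire two-part molecule, although your question concerns only one part. In such designs, the other part can generate a signal that gets mistaken for specific activity. Malaria researchers face this when fusing possible gene activators to the DNA-binding protein TetR, which can drive their reporter with no activator attached.

For you, the other part is Venus. Expecting a nonbinder to match untagged cells could therefore lead you to call it a binder.

Reasoning alone won't give the number, but free Venus from a low-copy promoter can produce apparently immobile foci, often at fork-like positions, in about 30% of cells. Untagged cells can meanwhile score under 1%. The origin of these foci is unclear and other labs get mixed results, so don't adopt 30% as your baseline.

Measure it by expressing Venus alone from the ligase's transcription and translation signals, checking that brightness and growth are comparable. Only a repeatable excess supports binding. To link that excess to replication, show that it disappears in washed, non-growing stationary-phase cells. Include tagged DnaX and HolA as standards, since three copies per fork may be detectable when one is not.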